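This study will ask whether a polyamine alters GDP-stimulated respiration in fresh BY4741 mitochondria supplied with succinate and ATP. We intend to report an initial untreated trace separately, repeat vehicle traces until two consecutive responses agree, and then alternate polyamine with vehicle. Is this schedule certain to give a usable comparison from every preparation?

The schedule removes a known bias. GDP roughly doubles respiration in the initial trace but adds only about a quarter later, so counting that trace as a control could make an inert polyamine appear inhibitory.

The smaller response can last for hours, but its stability must be confirmed in each preparation. We will space the settling traces about 20 minutes apart, withhold treatment while responses are still falling, and add a closing vehicle trace. We will analyze treatment traces bracketed by agreeing vehicle responses and repeat any others with a new preparation.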